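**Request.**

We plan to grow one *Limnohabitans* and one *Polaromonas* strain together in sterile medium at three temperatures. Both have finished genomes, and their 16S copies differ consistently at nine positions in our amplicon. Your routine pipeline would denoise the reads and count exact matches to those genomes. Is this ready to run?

**Reply.** Separating close genera makes me ask whether every call inherits one unseen fault, much as two stains can both miss yeast in blood cultures, possibly because the sampled drop lacks cells.

With 16S, that fault enters through a borrowed alignment and its labels. The tribe Lhab-A2 appears to mix *Limnohabitans* with *Polaromonas* relatives, so environmental reads need realigning with the references and all neighbouring genera, then testing at different lengths.

Your counts use neither a database alignment nor tribe labels. Each read is matched directly to a strain that you added, and nine differences distinguish the two. Send the samples, and we will run the pipeline as usual.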